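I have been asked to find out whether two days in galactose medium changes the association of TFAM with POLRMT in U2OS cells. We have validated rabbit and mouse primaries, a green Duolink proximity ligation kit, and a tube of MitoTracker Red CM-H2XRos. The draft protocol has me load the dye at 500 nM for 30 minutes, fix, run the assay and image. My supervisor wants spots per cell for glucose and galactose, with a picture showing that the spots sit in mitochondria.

The dye goes into the very cells I am supposed to count. Loading with CM-H2XRos before fixation can reduce the number of PLA spots detected. Treating both groups alike may not cancel that, because uptake depends on membrane potential, which galactose could change. Neither the size nor the cause of the loss is established, so I cannot correct it afterward. I will count on coverslips that never see MitoTracker.

1. In each independent experiment, I will seed parallel counting and localization coverslips for both media.
2. The counting set stays free of dye, as do its negative controls: primary antibody omission and, if I can get them, POLRMT-depleted cells.
3. Only the localization set gets 500 nM MitoTracker for 30 minutes while alive.
4. I will fix everything in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Both sets then go together through blocking, overnight primaries, PLUS and MINUS probes, ligation, amplification and mounting with DAPI.
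5. For counts, I will take z-stacks through whole cells, make maximum projections and apply one threshold chosen from the negative controls. Spots per cell is total spots divided by nuclei.
6. For the picture, I will overlay spots and mitochondria in single planes, since projections can create false overlap. These cells may look sparser, and they stay out of the counts.

Galactose might also change how much mitochondrial material each cell has. I can measure mitochondrial volume in the stained set, but if potential differs I should use mitochondrial area by immunofluorescence on extra coverslips, so I will seed those too. If content changes, I will also report mean dye-free spots per cell divided by mean mitochondrial content per cell.

Nobody needs count and location from the same cell here, so a few more coverslips will answer both questions.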